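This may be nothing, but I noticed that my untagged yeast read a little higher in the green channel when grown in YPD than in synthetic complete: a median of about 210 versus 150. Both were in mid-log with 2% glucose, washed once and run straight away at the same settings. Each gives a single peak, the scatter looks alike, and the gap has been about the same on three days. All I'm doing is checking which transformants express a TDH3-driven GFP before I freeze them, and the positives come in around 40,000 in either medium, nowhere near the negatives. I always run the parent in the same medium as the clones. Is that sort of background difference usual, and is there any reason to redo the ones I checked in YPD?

Yes, that difference is usual, and there is no reason to redo the clones you checked in YPD. Yeast extract and peptone contain flavins and other compounds that fluoresce in the green channel, and cells grown in YPD commonly read a little higher even after a wash. A small, reproducible shift with a single peak and unchanged scatter is just what you'd expect.

Your positives are about 190 times brighter than even the higher background, and the 60-unit gap is only 0.15% of their signal, so it cannot change which clones you call positive. Running the parent in the same medium is the right control. Synthetic complete would be the better choice if you later measure a weak reporter close to background, but for this screen you can use whichever is convenient.

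Go ahead and freeze them. I'd keep two or three independent transformants with a single peak near your typical 40,000, passing over any at roughly double that, which may carry extra copies.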